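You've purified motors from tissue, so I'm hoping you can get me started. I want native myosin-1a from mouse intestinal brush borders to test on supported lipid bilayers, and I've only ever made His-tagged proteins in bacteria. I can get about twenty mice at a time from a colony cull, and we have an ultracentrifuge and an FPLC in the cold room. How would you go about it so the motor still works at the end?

I'd isolate brush borders, extract with ATP, and finish within two days, keeping everything cold with DTT and protease inhibitors.

- Flush fresh small intestines with saline, release epithelium with EDTA, homogenize in hypotonic buffer, and wash brush borders at about 1,000 g.
- Extract in 10 mM imidazole pH 7, 200 mM KCl, 5 mM MgATP and 1 mM EGTA, then spin at 100,000 g for 30 minutes.
- Gel filter to remove myosin II, then polish by ion exchange, following the roughly 110 kDa heavy chain by blot.

Expect tens of micrograms at best. Store on ice with 5 µM calmodulin, which dissociates easily, and check gliding (slow is normal) before trying bilayers containing phosphatidylserine or PIP2. Practice on two mice first, since slow dissection invites proteolysis.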